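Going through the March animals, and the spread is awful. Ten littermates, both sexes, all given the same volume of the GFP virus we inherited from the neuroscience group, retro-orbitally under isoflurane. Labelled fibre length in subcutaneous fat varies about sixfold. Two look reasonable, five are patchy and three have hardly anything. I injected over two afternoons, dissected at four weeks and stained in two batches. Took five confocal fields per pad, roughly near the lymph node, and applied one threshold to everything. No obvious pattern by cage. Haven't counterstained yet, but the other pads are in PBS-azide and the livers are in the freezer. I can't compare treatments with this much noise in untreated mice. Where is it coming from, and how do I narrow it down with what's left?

My best bet is variable retro-orbital delivery, since partial misses are easy to overlook and would explain the nearly blank animals. Your livers can test that.

1. Run qPCR for GFP DNA in each liver, normalised to a single-copy gene. Low copies in the poorly labelled mice implicate delivery. Practise with dye, dose by body weight and use one freshly thawed mix, or switch to the tail vein.
2. Sampling probably adds noise, because five fields can hit or miss nerve bundles. Stain the spare pads in one batch for GFP and TH or beta-III tubulin, then image a fixed grid. Even counterstaining with variable GFP points to transduction, whereas both varying suggests sampling or staining.
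3. One threshold across two batches can turn brightness differences into length differences. Plot your results by batch, injection afternoon, sex and weight today, and rethreshold against local background.
4. The virus may suit this job poorly, so ask for its capsid, promoter, titre and thaw history. PHP.eB is designed for the brain, and a marginal dose gives patchy labelling. Neuroscience stocks often use the hSyn promoter, which can miss TH-positive and CGRP-positive axons in this fat, even with anti-GFP staining. That varies between labs, so check whether GFP overlaps those markers in your best mice. If it rarely does, or liver copies are similar but GFP still varies, pilot fresh PHP.S or AAV9 with the EF1α promoter at about 10^12 vg per mouse.

If you only need innervation density for the treatment comparison, use the antibody stain as your readout, which removes viral variability altogether.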